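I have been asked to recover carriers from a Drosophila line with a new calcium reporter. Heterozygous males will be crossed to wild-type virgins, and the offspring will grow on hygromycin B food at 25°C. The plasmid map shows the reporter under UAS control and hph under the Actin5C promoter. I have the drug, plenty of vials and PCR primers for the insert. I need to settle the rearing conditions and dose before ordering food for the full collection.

Do these vials need heat shocks? That question arises when Hsp70 drives the resistance gene. Its basal expression can be enough for G418, puromycin or blasticidin yet leave hph carriers unprotected, depending also on the insertion site. With such a cassette I would plan 30 minutes at 37°C on days 1, 3, 5 and 7, and calibrate induction together with dose.

My map, however, puts hph under Actin5C. That promoter is constitutive, so there is no heat-inducible resistance to switch on. Warming the vials would only add stress and work. I will keep them at 25°C and run an ordinary dose series.

I will test the intended cross and non-carriers of the same background, with four vials at each dose and four with vehicle alone. Dividing adults on drug by adults on vehicle gives relative survival. I want the lowest dose that kills every non-carrier while leaving the cross near 50%, since half its offspring inherit the insert. Once PCR confirms that the survivors are carriers, I will order food at that dose.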